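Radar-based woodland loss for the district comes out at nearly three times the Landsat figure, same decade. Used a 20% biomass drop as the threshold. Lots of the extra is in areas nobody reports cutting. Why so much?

My best bet is that much of the extra is false loss from a threshold too close to the noise, with some real degradation on top. A 20% biomass drop is often only 1 dB or less in HV, which speckle and moisture can easily produce. In sparse woodland it may be just a few tonnes per hectare. Counting only decreases also means random errors add up instead of cancelling.

The quickest test is to count equally large gains, meaning rises of 25%, and to run the same rule on two consecutive years in undisturbed woodland. Scattered gains and losses in similar amounts indicate noise. In that case, average to about 1 ha in linear power, use two or three years at each end, and require the drop to persist. Exclude very sparse cover and add a minimum absolute loss, set so that only about 1% of stable woodland is flagged.

If the losses form broad areas or strips, suspect a wetter starting image or, if your decade spans ALOS and ALOS-2, a sensor offset. Check the acquisition dates and rainfall, then use matching dry season scenes or normalise against stable woodland. In annual ALOS mosaics, strips can survive a moisture correction, so compare every early and late year pair across several satellite paths, and downweight years where their paths are local outliers before averaging each period.

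Persistent, compact patches are more likely to be real. Landsat products often miss thinning and perform poorly in open woodland, while charcoal cutting goes unreported and fire or elephants can remove biomass without any cutting. Compare the patches with roads and burn scars. Also put both maps on the same baseline woodland mask, and split the radar loss into near-total clearance and partial loss, since only the first should match Landsat.

To settle it, check about 50 to 100 random points in each of four classes (radar only, Landsat only, both and neither) using high resolution imagery, with some field visits for stumps and kilns. Report the area estimated from that sample, weighted by class area, with its confidence interval.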